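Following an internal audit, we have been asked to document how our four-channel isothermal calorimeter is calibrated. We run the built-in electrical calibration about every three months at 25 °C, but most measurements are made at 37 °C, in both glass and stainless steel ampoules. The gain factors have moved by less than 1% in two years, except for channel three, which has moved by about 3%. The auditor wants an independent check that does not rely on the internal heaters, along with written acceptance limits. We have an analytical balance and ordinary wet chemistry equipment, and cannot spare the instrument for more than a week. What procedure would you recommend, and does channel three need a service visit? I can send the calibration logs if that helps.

I would use the hydrolysis of triacetin in imidazole and acetic acid buffer, an established test reaction with published values at 25 and 37 °C. Take the recipe and reference curve from Wadsö and Goldberg's 2001 IUPAC report on standards in isothermal microcalorimetry.

- On day one, calibrate electrically at 37 °C and record blank baselines. Calibrate at that temperature from now on, since gain varies with temperature.
- On days two to five, run all four channels for about two days per ampoule type. Weigh each fill, use your usual volume, and time from mixing.
- Keep the remaining days for repeats, swapping ampoules between channels to separate filling errors from channel faults.

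Reasonable starting limits are power per gram within 5% of the reference, channels within 2% of their mean, and gain changes below 1% between calibrations. Approve these as in-house limits before testing, and repeat the chemical check annually.

Channel three does not necessarily need service. Clean its well and calibrate it three times. If the gains agree within 0.5% and it passes the chemical check, keep using it with monthly calibration. Book a visit if it fails or keeps drifting. In the logs, a single step suggests a move or repair, while steady drift suggests a deteriorating heater or sensor.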